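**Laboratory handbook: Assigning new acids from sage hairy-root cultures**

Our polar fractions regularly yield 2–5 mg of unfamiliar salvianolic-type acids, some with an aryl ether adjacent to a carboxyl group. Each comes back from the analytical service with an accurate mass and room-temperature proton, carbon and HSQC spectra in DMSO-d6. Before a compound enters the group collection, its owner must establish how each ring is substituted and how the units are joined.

1. **Balance the hydrogens.** From the high-resolution MS formula, subtract the observed C–H protons and the exchangeable protons. Never assume the difference is all OH. Aromatic and oxymethine resonances can spread into the baseline of an excellent spectrum, so the visible count is only a floor.

2. **Check integrals and splittings.** Use a sharp one-proton signal as the reference. A ring proton split by roughly 8 and 2 Hz requires both ortho and meta partners. Overlooking the latter makes a 1,2,4-trisubstituted ring seem tetrasubstituted. If the assignments already satisfy the formula, go to step 6. If both proton and carbon counts are about half those expected, consider symmetry.

3. **Add a few microlitres of D2O and count again.** This is the essential step, because it can bring hidden C–H signals into view as OH and COOH signals exchange away. Use the same tube, overlay the traces and integrate every new feature, including broad singlets. Expect no particular number. The effect is documented for very few compounds, so let your overlay show whether it has worked.

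4. **Warm the sample if carbons or correlations are still lacking.** Record HSQC and HMBC, initially at 328 K, and read carbon shifts from the cross-peaks. Carbon signals can also broaden, so the service's spectra cannot rule out a C–H group.

5. **Change solvent if necessary.** Broadening that persists in DMSO may ease in methanol-d4 or acetone-d6. Retain the conditions that give the fullest data.

6. **Assign substitution and linkages now.** Use HMBC to connect units and NOESY where correlations across an ether are absent. Examine recovered protons closely, since they may sit on either side of the linkage.

7. **Audit the result.** Confirm that each coupling has its partner and each atom has a place, because any leftover means the assignment is unfinished.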